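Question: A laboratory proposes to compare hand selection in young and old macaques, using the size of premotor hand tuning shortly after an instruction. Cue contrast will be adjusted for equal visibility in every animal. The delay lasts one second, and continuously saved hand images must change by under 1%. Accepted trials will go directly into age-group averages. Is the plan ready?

Model answer: Poorer eyesight in old animals is the obvious worry, but visibility is matched. Less secure is the assumption that a shared ceiling makes subjects equivalent. Beneath a ceiling, each individual can retain habits that depend on the condition, and these enter the measurement as though they were signal.

Tiny instruction-specific hand movements can pass even a 1% rule, and probably add transient tuning. If young monkeys make more of them, selection will seem to decline with age. If old monkeys do, a real decline could be hidden.

The plan needs a step before averaging. For each animal, decode the instructed hand from accepted trials' residual motion throughout cue and delay, using pre-cue reference values, cross-validated linear discriminant analysis and a shuffled-label baseline. Establish whether early tuning, and its age difference, appear among animals whose motion is uninformative. Rest the selection claim on them, and flag tuning in the rest as possibly movement-related.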